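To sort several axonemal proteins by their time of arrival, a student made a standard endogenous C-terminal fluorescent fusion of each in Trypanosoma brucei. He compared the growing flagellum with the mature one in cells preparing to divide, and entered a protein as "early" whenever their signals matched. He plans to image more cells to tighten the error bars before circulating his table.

Fluorescence reports when the tagged protein arrives, and tagging can change that time. An endogenous C-terminal fusion of a late protein may still reach the axoneme yet lose its preference for the mature flagellum. The cassette replaces the 3′ UTR, which often controls expression in trypanosomes, and the tag might also disrupt contacts that delay entry. Neither explanation has been tested, and nobody knows how common the effect is. Extra cells would only measure the same fusions more precisely.

His time is better spent tagging each "early" protein at the N terminus, leaving its own 3′ UTR intact. Both versions should carry the same fast-maturing fluorophore, such as mScarlet-I. For each dividing cell, he should subtract background, calculate intensity per unit length, and plot the new-to-old ratio against new flagellum length, keeping the constructs separate.

A protein earns its entry when both ratios stay near one. Where the constructs disagree, antibody staining of untagged cells should decide. Any entry resting on one construct should read "fusion enters during growth; native timing unconfirmed".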